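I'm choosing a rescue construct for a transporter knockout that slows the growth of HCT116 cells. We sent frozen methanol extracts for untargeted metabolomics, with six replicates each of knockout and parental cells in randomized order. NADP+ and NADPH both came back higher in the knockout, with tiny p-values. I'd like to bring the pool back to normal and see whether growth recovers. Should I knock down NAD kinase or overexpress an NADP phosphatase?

Best answer: Hold off on both, because the pool might actually be low. These cofactors are unstable in routine extracts, and a knockout can change how much is lost or how well it ionizes. Randomization, small p-values and two agreeing peaks cannot exclude that. How often the sign flips is unknown, so test yours.

First see whether nicotinamide riboside, pentose phosphate intermediates and products of NADP-dependent reactions contradict the rise. Even if they fit, grow five fresh cultures per genotype, plus protein wells.

Remove the medium and immediately add cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid, ideally containing labeled standards. After three minutes on ice, neutralize with 9 µL of 15% ammonium bicarbonate per 100 µL, since lingering acid destroys NADPH. Spin cold and run targeted LC-MS that day against fresh curves for each form. Spike each form separately into spare extractions of both genotypes to check conversion and confirm that recovery differences are far smaller than your effect.

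Compare (moles NADP+ + moles NADPH) / protein. If it falls, your rescue needs to raise the pool.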